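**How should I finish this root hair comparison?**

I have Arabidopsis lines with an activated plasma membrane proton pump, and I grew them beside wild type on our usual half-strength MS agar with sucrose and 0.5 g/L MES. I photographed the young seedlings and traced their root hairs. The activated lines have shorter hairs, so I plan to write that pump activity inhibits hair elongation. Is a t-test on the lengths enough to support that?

**Best answer**

Lengths like these arise from both the genotype and what the root does to its surroundings. Activated pumps release enough acid to overwhelm 0.5 g/L MES, which is only about 2.5 mM, and acidic medium shortens hairs even in wild type. With stronger buffering, the ranking can reverse. A t-test on your present plates cannot reveal that, so repeat the comparison with 10 mM MES alongside them.

1. Per litre, dissolve 2.165 g MS salts, 10 g sucrose and 1.95 g anhydrous MES (or 2.13 g monohydrate), counting any MES in the salts. Adjust to pH 5.7 with KOH, bring to volume, add 8 g agar and autoclave.
2. Make matching plates with 0.5 g/L MES. Consider equalising potassium, because stronger buffer takes more KOH and activated lines are potassium sensitive.
3. Sow every genotype on both media. Include wild type on a pH series from 5.7 to 5.0 to see what acidity does alone.
4. Photograph everything at one age, around three days. Measure several hundred hairs per group, using seedlings or plates as replicates.
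5. If possible, film about ten hairs per genotype for eight to ten hours, since a short hair may have grown quickly but stopped early.
6. Calculate mutant minus wild-type length on each medium and test the genotype-by-buffer interaction. A deficit that vanishes or reverses at 10 mM points to medium acidification.
7. Confirm acid release by moving spare seedlings onto 0.006% bromocresol purple plates at pH 6.5, which turn yellow near pH 5.2. If roots also acidify the strong medium, try more MES while checking that wild type grows normally.

The evidence comes from one pump, with imperfectly matched seedling ages, so treat 10 mM as a working concentration. Longer hairs on it would not prove wall loosening, because pH may also act through nutrient uptake.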